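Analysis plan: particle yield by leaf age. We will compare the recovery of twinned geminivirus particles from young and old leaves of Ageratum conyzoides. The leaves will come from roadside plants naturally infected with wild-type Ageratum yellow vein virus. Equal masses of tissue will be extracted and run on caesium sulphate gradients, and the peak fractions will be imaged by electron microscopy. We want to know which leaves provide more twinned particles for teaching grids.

Count paired particles as geminates and compare the two leaf ages in the usual way. Pair counts mislead when coat protein is supplied in trans with a full-length replicon in leaves. There, even wild-type protein makes many doubles, which are two adjacent isometric shells, and interface mutants can make doubles with no detectable geminates. Our material comes from wild-type infection, which gives essentially all geminates. We will therefore average pairs per field for each sample, compare young and old leaves within each plant, and use the age that yields more.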